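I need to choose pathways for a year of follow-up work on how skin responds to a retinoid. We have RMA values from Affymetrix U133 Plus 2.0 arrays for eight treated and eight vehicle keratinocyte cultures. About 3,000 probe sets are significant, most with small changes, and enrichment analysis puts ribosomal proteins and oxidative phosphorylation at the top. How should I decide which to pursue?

Hold off on choosing, because both categories consist largely of abundant transcripts. If RMA left a bend at high intensity, those genes would shift together and look like regulated pathways.

Graph treated-minus-vehicle log2 means against average expression, add a lowess smoother, and mark both categories. Be suspicious if they simply ride a curve with unrelated genes of similar brightness.

If there is a curve, rebuild the input list. From your N noncontrol probe sets, prune the (N − 5000)/4 whose within-array ranks vary most across all samples. Re-rank and prune until four passes leave 5,000. Let r be each probe set's mean after omitting its top and bottom quarters. For every array x, regress x − r on (x + r)/2 by lowess at span 0.25, restricting the fit to those 5,000 so that lopsided biology is preserved. Subtract the interpolated fit throughout.

Once the graph is level and replicates agree better, redo the tests and enrichment. Pursue pathways that remain, and require independent evidence before spending a year on one that vanishes.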